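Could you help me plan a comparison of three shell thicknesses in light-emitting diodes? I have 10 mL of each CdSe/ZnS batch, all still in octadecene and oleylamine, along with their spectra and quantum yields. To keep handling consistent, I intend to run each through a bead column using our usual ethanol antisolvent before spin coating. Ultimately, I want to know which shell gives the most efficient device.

Change the cleanup first, or uneven losses and leftover oil could distort your ranking. Ethanol-precipitated dots won't anchor themselves. Introduce each crude with methanol, whose immiscibility lets the oil carry your dots onto nonporous, octadecyl-silanized beads.

Once they are captured, run about 2 VE of methanol, where VE elutes 99.5% of a tracer dye pulse. Save ethanol, the more powerful cleaner, for a closing 0.5 VE, then recover in hexane.

Your formulations are untested, so compare recovery, residual ligands and quantum yield before making devices. Expect only about one precipitation's worth of cleaning.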